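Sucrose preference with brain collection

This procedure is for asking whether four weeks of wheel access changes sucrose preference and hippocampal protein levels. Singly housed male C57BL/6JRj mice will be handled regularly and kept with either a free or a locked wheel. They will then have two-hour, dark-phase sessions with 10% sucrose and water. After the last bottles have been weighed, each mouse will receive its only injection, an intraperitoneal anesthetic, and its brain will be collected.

Use ordinary handling for this procedure. Daily vehicle habituation is for experiments in which an unfamiliar injection comes just before drinking, where it raises water intake and lowers preference. The anesthetic here follows the last measurement and cannot alter it.

1. Handle both wheel groups equally, so that familiarity with the experimenter does not differ between them.
2. Offer both bottles until three or four sessions show stable drinking, so that the result does not reflect a new apparatus. Alternate the sucrose position to balance side preferences.
3. Test both groups together and weigh each bottle before and after, because the two intakes can change independently.
4. Subtract losses from bottles on an empty cage, since drip can rival water intake. Flag any negative volumes.
5. Calculate 100 × sucrose / (sucrose + water) and report it with both volumes, so readers can see which fluid accounts for a difference.
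6. Confirm that all final weights are recorded, as the session cannot be repeated. Then anesthetize the mice and collect tissue as scheduled.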